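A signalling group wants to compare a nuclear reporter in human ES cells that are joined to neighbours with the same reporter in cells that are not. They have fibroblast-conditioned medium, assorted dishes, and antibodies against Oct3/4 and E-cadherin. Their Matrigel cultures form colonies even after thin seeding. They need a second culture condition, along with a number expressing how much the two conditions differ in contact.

A visible junction requires attached cells that meet and then hold together. Each requirement fixes part of the design.

Holding depends on Rho activating ROCK, which restrains myosin phosphatase and keeps myosin II active. Dilution alone leaves daughters joined, so supply 10 µM Y-27632 continuously to inhibit ROCK.

Attachment depends jointly on surface and medium. Matrigel preserves colonies at this dose, and untreated polystyrene with mTeSR fails to retain cells. Untreated polystyrene with conditioned medium and inhibitor supports attached, mostly separate, self-renewing cells, so choose that pairing.

Meeting depends on density, so seed about 10,000 cells/cm² and fix on days 2–3.

Finally, E-cadherin can leave junctions without declining in amount, so the measure must use position. If N cells express Oct3/4, and J of those show linear E-cadherin along shared borders, the contact index is J/N. Count about 50–100 cells in five or more areas, in three independent experiments.

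These premises have only one laboratory behind them. Check that J/N falls below that of Matrigel colonies given identical medium and dose before interpreting the reporter.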